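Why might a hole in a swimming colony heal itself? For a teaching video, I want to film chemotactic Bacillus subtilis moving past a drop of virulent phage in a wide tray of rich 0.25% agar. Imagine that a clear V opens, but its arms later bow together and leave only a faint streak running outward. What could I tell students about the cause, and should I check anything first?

That sequence is typical of E. coli with T4 or T7, and of P. aeruginosa with phiKZ, in LB swim agar. The V is temporary, and a narrow infection travels onward after its arms meet. Your Bacillus pair may behave similarly, but the shape alone would not prove that phage are traveling.

Even in those familiar pairs, the cause is unsettled. One likely explanation is that killed cells leave attractant uneaten, which steers their neighbors into the gap. Simple expansion into unused medium could do it too. Healing is not in itself evidence of resistance.

Film for about two days with enough room that the front stays clear of the wall. Use several doses, from a few to 10,000 or more plaque-forming units, plus a tray without phage. Pick agar from the streak's leading end and test it on a sensitive lawn. If the streak peters out, try other doses and check front cells for resistance before saying that they escaped.

If it persists and its tip yields phage, tell students that the V was transient, and present both causes as possibilities.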